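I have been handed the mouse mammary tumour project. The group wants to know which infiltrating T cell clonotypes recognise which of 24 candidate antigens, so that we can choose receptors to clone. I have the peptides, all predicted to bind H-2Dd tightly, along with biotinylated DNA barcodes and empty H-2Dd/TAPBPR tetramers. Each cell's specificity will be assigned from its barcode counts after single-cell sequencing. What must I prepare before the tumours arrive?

My assignments depend on each barcode staying with one peptide. TAPBPR catalyses exchange, so any that I carry into the pool could shuffle peptides and send us off cloning the wrong receptors.

Could I load for an hour and just wash hard? No, because chaperoned H-2Dd accepts even tight binders slowly, and filters only clear TAPBPR that has already let go. I would also lose sensitivity, with the staining EC50 perhaps 2.5 times higher. That figure rests on a single peptide, so I will titrate wherever I have cognate cells.

I therefore need a night for loading. Each tube gets its peptide at tenfold molar excess over MHC monomer and stays at 4 °C until morning. With barcodes already attached, I will block using tenfold excess biotin for an hour at room temperature. Each specificity then gets its own 100 kDa filter and about 1,000 volumes of PBS.

Nothing enters my pool until SDS-PAGE shows that it has lost the 45–50 kDa TAPBPR band seen in a no-peptide control. Stragglers get a binding check, more time and another wash. The finished library keeps for three weeks refrigerated, so I can start early.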